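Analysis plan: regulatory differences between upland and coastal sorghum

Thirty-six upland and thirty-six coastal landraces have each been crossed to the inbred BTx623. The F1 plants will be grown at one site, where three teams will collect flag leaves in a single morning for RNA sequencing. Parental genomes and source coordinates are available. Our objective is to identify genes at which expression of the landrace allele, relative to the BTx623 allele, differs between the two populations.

The simplest approach would be to harvest each population in turn and compare mean ratios, trusting the tester allele to absorb the conditions. We will not do so, because alleles can differ in their responses to light, temperature and the clock. Within about ninety minutes, genes that shift with order can outnumber those that differ by population. How widely this holds is uncertain, so we will measure it here.

1. Upland and coastal hybrids will occupy adjacent plots within randomised blocks. Every team will collect pair by pair, recording order, time and position. This is the essential safeguard, and fast work, matched stages or randomised libraries cannot substitute for it.

2. SNPs called from parental DNA will be phased against BTx623. Reads that fail remapping after an allele swap will be discarded. In each sample, we will retain SNPs with both alleles, at least ten reads and an absolute log2 ratio below two, accepting the loss of extreme true imbalance. Each assignable read will count once per gene.

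3. We will plot population against actual order. Should the populations fail to overlap, we will declare the contrast confounded and repeat the collection, whatever the trends within groups.

4. Otherwise, each gene will be fitted with precision weights as log2(landrace/BTx623) = population + block + team + source latitude + a cubic polynomial of order within team.

5. We will tabulate the genes associated with order and with population, and show population effects before and after adjustment. Since order also follows field position, we will assign it no mechanism.

6. We will confirm that log ratios are roughly symmetric about zero, that variance exceeds counting noise, and that any siblings agree best at shared haplotypes. Passing validates only the counting.

Remaining differences will support cis-regulatory divergence in flag leaves under these conditions, without establishing adaptation.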